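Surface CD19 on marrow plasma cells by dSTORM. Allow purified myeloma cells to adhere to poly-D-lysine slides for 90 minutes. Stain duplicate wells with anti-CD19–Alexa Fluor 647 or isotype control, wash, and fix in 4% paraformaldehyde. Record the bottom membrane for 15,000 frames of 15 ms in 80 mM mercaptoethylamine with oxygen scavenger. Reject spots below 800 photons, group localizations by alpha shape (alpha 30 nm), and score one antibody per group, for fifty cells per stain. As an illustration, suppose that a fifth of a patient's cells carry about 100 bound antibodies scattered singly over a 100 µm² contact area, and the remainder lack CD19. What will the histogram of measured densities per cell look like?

The positive cells carry about one antibody per µm², so the question is whether one group fairly represents one antibody. The isotype control cannot correct counting errors on specifically bound antibodies, so these need sizing directly.

Merging requires neighbours within roughly 30 to 60 nm. At this density the mean nearest-neighbour distance is about 500 nm, and only around 1% of antibodies or fewer have a neighbour that close. Splitting requires one antibody's blinks to land far apart. Spots above 800 photons should localize to roughly 10 to 15 nm, so repeated blinks will mostly join up, given ordinary drift control over the 225-second recording. Some antibodies will yield too few accepted blinks, but Alexa Fluor 647 blinks brightly and repeatedly in this buffer. These errors might shift counts by tens of percent, far too little to erase a population.

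Background comes from antibody sticking to cells or poly-D-lysine, and may not cancel exactly if the isotype differs in stickiness or dye loading. It would, however, have to vary by many tens of groups per footprint to obscure a hundred specific ones, which is unlikely after washing. The negative cells in the same well also share the positive cells' antibody and surface.

The histogram should therefore have two populations. About forty of fifty cells will pile up near zero, resembling the isotype control, and about ten will form a separate, broader hump near or somewhat below one antibody per µm². Sampling will commonly put that number between seven and thirteen.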